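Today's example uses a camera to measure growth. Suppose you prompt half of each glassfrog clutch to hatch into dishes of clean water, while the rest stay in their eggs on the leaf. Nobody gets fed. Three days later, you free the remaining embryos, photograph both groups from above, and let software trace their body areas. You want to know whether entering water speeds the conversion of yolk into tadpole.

Before interpreting those outlines, turn the animals over. Under a dissecting microscope, score both groups separately for yolk, foreign gut contents and feces, opening any opaque bellies. Even clean-looking water can offer microbes and debris, so hatchlings may have full guts and be defecating within two days, while their unhatched siblings remain packed with yolk. An outline cannot tell you what built the body. Credit yolk only for differences that precede foreign material, and otherwise name feeding as another possible cause. The evidence for such feeding comes from one species, and its contribution to growth is unmeasured.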